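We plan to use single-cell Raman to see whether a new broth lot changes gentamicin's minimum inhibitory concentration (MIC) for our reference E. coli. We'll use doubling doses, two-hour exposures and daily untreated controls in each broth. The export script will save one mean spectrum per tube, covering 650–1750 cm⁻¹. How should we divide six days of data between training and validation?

Look first at what the script saves. Collapsing a population into one record shrinks any response that its members don't share. Kidney cells lacking Rac1, for example, have excess contraction signalling just before division, but an extract of cells at all stages can look normal.

Your tubes near the MIC will be mixtures too. Besides cells that look untreated, gentamicin can produce two groups that shift in opposite directions along one spectral signature. They cancel in the export, which tends to push your MIC estimates upward, and no validation scheme can recover what wasn't saved.

Keep every cell's spectrum, and subtract the mean of the controls from the same day and broth. Train a radial-kernel support vector machine on untreated versus inhibited cells, since a linear one can't catch both extremes. Classify five cells per tube and take the majority, reading the MIC where it turns to "effect".

Then hold out each whole day in turn, tuning only on the other five. Expect unsteady votes just below the MIC, and a resolution of about one doubling.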